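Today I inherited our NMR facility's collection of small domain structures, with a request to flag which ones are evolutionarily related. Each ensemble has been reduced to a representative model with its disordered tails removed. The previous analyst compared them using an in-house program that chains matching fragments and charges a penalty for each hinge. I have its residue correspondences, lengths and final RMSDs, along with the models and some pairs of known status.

I need a number that reflects overall arrangement, and those final RMSDs were taken after the hinges moved. Unrelated domains can also be bent into close agreement, penalty or no penalty, however their structures were determined. So I'll keep the correspondences and drop the fragment movements. For each pair, I'll reload the unaltered models, fit all matched Cα atoms with one rotation and translation, and calculate RMSD without pruning. I'll calibrate that jointly with length on the known pairs, then look by eye at rejected candidates that might have real hinges.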